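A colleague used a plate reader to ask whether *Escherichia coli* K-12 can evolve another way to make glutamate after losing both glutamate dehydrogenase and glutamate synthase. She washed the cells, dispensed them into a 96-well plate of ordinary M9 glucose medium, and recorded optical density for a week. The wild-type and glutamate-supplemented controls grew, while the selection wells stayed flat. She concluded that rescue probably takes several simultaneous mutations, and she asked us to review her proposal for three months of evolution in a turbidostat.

The most useful change is to repeat the microplate with much more ammonium before booking the turbidostat. M9 contains about 19 mM, which suits the enzymes she deleted. A replacement, such as a degradative enzyme driven in reverse, may need several times that amount. A well could therefore hold the right mutant and never turn cloudy. Her controls cannot reveal this, because neither depends on a replacement route. She should proceed as follows.

1. Prepare M9 with roughly 19, 75, 150 and 270 mM ammonium, keeping the pH constant. Run the wild type at each level and drop any that it cannot tolerate. Include standard medium with sodium chloride added to match the highest osmolarity.
2. Inoculate replicate wells with equal numbers of washed cells, about 10⁷ each. Incubate at 37°C for at least eight days, guarding against evaporation. If nothing grows and the wild type tolerates more ammonium, raise it again before adding cells.
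3. Purify clones from both early and late wells on medium with the same ammonium level. Sequence them and inspect read depth, since late isolates can carry amplifications.
4. Rebuild the mutations in the parent, singly and together. Measure growth rates beside the wild type over about 0–300 mM ammonium. Even if a fully rebuilt strain grows in ordinary M9, a cell with only the first mutation may not, so this would not vindicate the original selection.
5. Delete the suspected bypass gene from the parent and repeat the productive condition. If suppressors vanish, they depend on that route under those conditions.

Extra ammonium may also let the parent divide a little and acquire mutations in the well, although that explanation is inferred. These concentrations are starting points borrowed from *Bacillus subtilis*, and they will not help if another step is limiting or no suitable enzyme exists. For now, she can report only that nothing grew at 19 mM.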